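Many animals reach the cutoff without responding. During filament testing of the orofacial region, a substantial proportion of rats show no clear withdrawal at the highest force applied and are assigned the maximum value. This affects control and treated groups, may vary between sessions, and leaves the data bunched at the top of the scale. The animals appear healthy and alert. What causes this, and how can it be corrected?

The likeliest cause is that the filament range ends too close to the normal threshold, since controls and treated rats are both affected. Check the filaments on a balance, because wear and humidity change their force, then extend the series until most naive rats respond below the top. If you test the chin or lower lip while rats eat, normal thresholds can exceed the 15 g limit of a paw series, so go up to 40 g and keep fasting and rewards constant between sessions. Very stiff filaments simply push the head aside, so if that happens before withdrawal, try an electronic von Frey with a finer tip.

The next possibility is freezing. A tightly held or poorly habituated rat can look alert while suppressing its responses. Give three to five days of habituation, allow 15 to 20 minutes to settle, and use the loosest restraint possible.

Inconsistent application or scoring would also explain the variation between sessions. Use one blinded tester and the same skin site, apply the filament perpendicularly until it bends for one to two seconds, and define beforehand whether face wiping and biting count alongside withdrawal.

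To separate these quickly, film a few naive rats and finish with a light pinprick. A brisk response points to inadequate filament force, no response suggests freezing, and disagreement between two viewers indicates a scoring problem.

If the ceiling persists, use response frequency or graded response scores at a few fixed forces. For existing data, report the proportion reaching cutoff and analyse those values as censored, because treating them as true thresholds distorts group differences.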